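What else could make a number large? In diffusion MRI, disordered nerve fibres make water movement less directional, but so does sparse packing, and the two tend to occur together. An analysis that considers only disorder absorbs the packing effect and can select the wrong explanation.

In maps of protein binding, DNA duplicated by a transgene can appear thick with binding sites, probably because additional copies enlarge faint background differences. In both fields, an overlooked quantity passes for the one being sought.

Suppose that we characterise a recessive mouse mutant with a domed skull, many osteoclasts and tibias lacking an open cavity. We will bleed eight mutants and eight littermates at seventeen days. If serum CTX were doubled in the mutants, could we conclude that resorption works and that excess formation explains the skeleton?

Here the overlooked quantity is osteoclast-covered surface, which accompanies the mutation as sparse packing accompanies disorder, and probably multiplies weak output as extra DNA does. Doubled CTX is compatible with cells that hardly resorb, so we could end up studying osteoblasts for nothing. For every such line:

1. Don't decide from CTX or its ratio to TRAcP 5b, whose secretion may share the defect.
2. Where bone fills the marrow, take spleens from about six mice per genotype.
3. Culture on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL, and measure resorbed area per osteoclast.
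4. Compare the mutant/wild-type confidence interval with a preset margin. Below it, call resorption defective. Across it, add mice. Above it, seek calcein evidence before crediting formation.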